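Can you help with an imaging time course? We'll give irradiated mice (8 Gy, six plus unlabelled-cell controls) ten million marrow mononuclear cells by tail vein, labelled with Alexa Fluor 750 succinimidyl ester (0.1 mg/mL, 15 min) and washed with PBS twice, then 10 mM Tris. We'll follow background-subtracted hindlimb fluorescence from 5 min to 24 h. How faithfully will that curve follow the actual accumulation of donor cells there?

One concern is dye passing to recipient cells, but your chemistry makes that unlikely to matter. Alexa Fluor 750 is hydrophilic and binds covalently to proteins, so it does not exchange between membranes as lipophilic dyes can. The washes remove free dye and Tris quenches remaining ester. Shed protein and engulfed dead cells will relocate some label, but this would have to be a sizeable share of the limb signal to distort the curve. Within 24 hours it is probably minor, with much of the debris going to liver and spleen. Cell division also leaves the total dye in the region unchanged, although it means you are tracking arrivals and not their progeny.

Circulating labelled cells matter more at the earliest points, when little homing has occurred, and unlabelled controls cannot subtract them. Their contribution should fall as the blood clears over the first hours, and a nearby soft-tissue region will help you gauge it.

I would expect the curve to follow relative donor-cell accumulation reasonably faithfully, provided limb positioning is consistent. Read the first hour or so as a mixture of circulating and lodged cells, and use marrow flow cytometry at 24 hours if you need absolute numbers.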